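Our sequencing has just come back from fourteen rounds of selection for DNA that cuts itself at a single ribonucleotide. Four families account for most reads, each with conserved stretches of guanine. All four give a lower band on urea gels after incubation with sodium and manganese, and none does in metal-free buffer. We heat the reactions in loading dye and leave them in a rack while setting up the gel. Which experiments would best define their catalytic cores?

A metal-dependent lower band can arise in two ways. The metal may help a strand cut itself, or cations may fold an uncut strand into a compact shape that runs ahead of its true length. Some guanine-rich folds, probably quadruplexes, persist in 7 M urea and re-form within minutes in a cooling tube. Your selection would have enriched either behavior, and deletion mapping could simply define the core of a fold.

Your guanine stretches raise that concern without proving it, as genuine catalysts can have them too. I would therefore proceed in this order.

First, correct the sample handling. Quench with a twofold molar excess of EDTA over manganese, which also limits RNA hydrolysis when you heat. Sodium can sustain folding by itself, so follow with ethanol precipitation and a 70% ethanol wash. Bring the DNA up in 7 M urea and EDTA with no salt added. Set up the gel completely, heat the tubes for five minutes at 90 °C, and load each as it leaves the block. Eliminating the time in the rack matters most.

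Second, demand evidence of scission from every family. Order each with distinct fluorophores on opposite sides of the ribonucleotide. A catalyst yields a long and a short fragment in separate colors, while a folded strand carries both colors in one fast band. Next, elute a fast band made by your old procedure, heat it in the absence of salt, and rerun it right away alongside length standards. If it reappears at full length, it was intact. Also test an all-DNA copy with the old handling, rack included. If the fast band survives, RNA cleavage does not explain it.

Third, map only the families that really cut. Should folded strands make up most of the pool, repeat the selection from an early round with the corrected handling.

Knowledge of this artifact is still slim. The separate benefits of chelation and precipitation are untested, as is formamide as an alternative, so keep every step and check any shortcut with your all-DNA copies.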